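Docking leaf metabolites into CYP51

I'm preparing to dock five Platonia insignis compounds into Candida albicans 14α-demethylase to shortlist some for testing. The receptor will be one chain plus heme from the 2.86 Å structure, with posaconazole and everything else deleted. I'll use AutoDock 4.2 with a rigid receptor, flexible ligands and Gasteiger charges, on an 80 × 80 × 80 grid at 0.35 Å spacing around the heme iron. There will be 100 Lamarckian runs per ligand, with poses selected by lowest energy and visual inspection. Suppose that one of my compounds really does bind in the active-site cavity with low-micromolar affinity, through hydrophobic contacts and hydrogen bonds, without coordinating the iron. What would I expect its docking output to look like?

Let's put the affinity on AutoDock's scale. A dissociation constant of 1 to 10 µM corresponds to roughly −8 to −7 kcal/mol. Typical scoring error is around 2 to 3 kcal/mol, while tenfold in affinity is only 1.4, so we can expect a favourable score but little power to rank close competitors.

Could the simple charges and scoring misplace the ligand? Their most serious weakness here is iron coordination, which our compound doesn't use. Hydrophobic contacts and hydrogen bonds are what the function was built to handle. The receptor is rigid, with coordinates uncertain by a few tenths of an ångström, but it is already open around posaconazole, a ligand of about 700 Da. Most leaf metabolites of roughly 300 to 600 Da should fit. The exact orientation could be wrong, but missing the cavity altogether is much less likely.

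Do we run out of space or sampling? The box is 80 × 0.35, or 28 Å across, reaching 14 Å from the iron along each axis. That covers the cavity over the heme and enough room for a compact ligand 10 to 15 Å long, though it clips the outer access channel. A hundred runs at the usual 2.5 million evaluations each should be adequate for up to roughly eight to ten rotatable bonds. A long, floppy chain would converge less well.

So we expect a favourable best energy, roughly −7 to −10 kcal/mol, with a predicted Ki anywhere from tens of nanomolar to several micromolar. A reasonably rigid compound should give one or a few well-populated clusters above the heme, overlapping the posaconazole site, with hydrophobic contacts to residues such as Tyr118, Phe228 and Leu376, a few hydrogen bonds and no need for a close iron contact. That would justify shortlisting it, although a nonbinder could look similar.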